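"This kinase does nothing" is the tempting verdict when immune proteins coat a parasite's compartment despite the enzyme's presence. Yet with weaker immune stimulation, the kinase visibly reduces coating. Strong stimulation possibly supplies more protein than it can handle.

Likewise, hybrid male flies with genetically shifted preferences can still reject another species' females completely, probably because the deterrents are redundant. Intermediate, hybrid females reveal the shift. In each case, an extreme test conceals a partial change.

**Exercise**

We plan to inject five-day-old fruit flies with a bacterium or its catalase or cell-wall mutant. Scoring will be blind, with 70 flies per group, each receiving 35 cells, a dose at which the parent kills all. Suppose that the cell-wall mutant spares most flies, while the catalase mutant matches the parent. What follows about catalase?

**Solution**

The reference outcome is at its limit, where surplus capacity can absorb a defect. The inoculum resembles the strong stimulation or the wholly rejected female. A modestly weakened mutant probably still overwhelms flies, making catalase look unnecessary.

Conclude only that no difference was detected at this dose. A few dozen cells can saturate the assay, and detecting the severe cell-wall defect doesn't validate the negative. Titrate the parent to 90–95% mortality, then compare strains there and threefold higher, trying 10 and 30 cells first. Verify doses by plating, observe for four days, and apply log-rank tests. Attenuation at the lower dose alone would suggest a small contribution.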